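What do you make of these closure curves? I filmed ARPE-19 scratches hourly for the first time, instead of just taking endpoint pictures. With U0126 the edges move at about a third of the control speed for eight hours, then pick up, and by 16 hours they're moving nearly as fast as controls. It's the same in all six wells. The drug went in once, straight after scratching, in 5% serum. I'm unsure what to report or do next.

My best bet is that ERK signalling returns. U0126 can lose effectiveness in culture, and inhibiting MEK relieves feedback on RAF, which drives a rebound. Less likely, the cells adapt to migrate without ERK. Proliferation alone is a poor explanation for acceleration that early.

Repeat the movie with DMSO, a single dose, U0126 refreshed at six and twelve hours, and 100 nM trametinib, which resists feedback better. Refresh using drug in medium from spare scratched wells, since fresh serum stimulates ERK, and handle the controls alike. Blot matching wells for phospho-ERK and total ERK at 1, 8 and 16 hours.

If refreshing keeps the cells slow, drug loss is likely, so redose routinely. If only trametinib holds, suspect feedback and switch to it. If they accelerate while phospho-ERK stays suppressed, the late movement probably needs little ERK. In that case, try 1% serum to reduce other stimuli, and count divisions in the movies.

For now, plot edge speed against time and report that a single dose slowed migration by about two thirds for eight hours, with near recovery by sixteen. Six wells from one plating count as one experiment, so aim for three independent runs. Revisit your old endpoint results too, as they probably understate the early effect.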